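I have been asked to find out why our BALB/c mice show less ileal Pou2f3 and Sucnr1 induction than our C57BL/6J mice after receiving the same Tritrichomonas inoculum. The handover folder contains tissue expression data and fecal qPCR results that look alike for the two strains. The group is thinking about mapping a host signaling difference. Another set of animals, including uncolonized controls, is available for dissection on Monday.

Above all, I need to save each mouse's cecal contents and quantify the protist there. Matching fecal numbers don't establish that the strains carry matching populations. Cecal burden can be lower with no visible change in shedding, and it is the better guide to ileal tuft transcripts.

I'll weigh out about 150 mg, bead-beat, heat at 95°C for five minutes, and bead-beat again. The rDNA standards will run from 10⁷ copies downward. After expressing transcripts relative to each strain's uncolonized controls, I'll model them on cecal copies, strain and sex. Should BALB/c animals just occupy the low end of a shared line, colonization becomes my first explanation. Should they respond less at equal burden, the signaling project has a basis.

Sampling ileal contents appeals to me because they touch the responding cells, but that qPCR drops out too often. Cecal succinate could look abundant even in poor responders.

I know of only thin, correlational support, and it comes from C57BL/6J. I'll therefore compare the cecal and fecal plots within each strain before trusting the relationship.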